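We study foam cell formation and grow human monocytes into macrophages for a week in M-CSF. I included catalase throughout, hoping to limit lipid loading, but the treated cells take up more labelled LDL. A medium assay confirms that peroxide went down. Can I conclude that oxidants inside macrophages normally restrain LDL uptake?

You cannot yet, because your assay covers only the medium. Days of catalase can raise the oxidant signal inside developing dendritic cells, apparently by increasing production. Evidence is limited, and macrophages may differ.

Measure cellular CellROX alongside medium peroxide in the same wells. Then grow control and catalase cultures with and without the intracellular antioxidant MitoQ, at a dose that dims CellROX and preserves viability. If MitoQ cancels the extra LDL uptake, increased internal oxidants are the likely driver. If it reproduces or boosts that uptake, your interpretation is supported.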